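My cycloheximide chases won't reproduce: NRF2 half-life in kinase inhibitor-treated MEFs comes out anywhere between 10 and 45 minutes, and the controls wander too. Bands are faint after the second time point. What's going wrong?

Most likely you're fitting bands near background, which makes the slope unreliable. In order of likelihood:

1. The signal runs out. Basal NRF2 half-life is only about 10 to 20 minutes, so sample at 0, 5, 10, 15, 20, 30 and 45 minutes. Load 40 µg and fit only unsaturated bands clearly above background.
2. Harvest timing varies. Lyse directly in hot SDS buffer, staggering the additions.
3. The cultures differ. Match density, passage and inhibitor pretreatment, and avoid changing medium at time zero.
4. Translation isn't fully blocked. Use fresh cycloheximide at 50 to 100 µg/mL.

To distinguish these, blot twofold dilutions of time-zero lysate beside duplicate chases. Losing signal by fourfold dilution implicates detection, while disagreeing duplicates implicate handling. Confirm the band near 100 kDa with MG-132, and if it stays faint, immunoprecipitate NRF2 first.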